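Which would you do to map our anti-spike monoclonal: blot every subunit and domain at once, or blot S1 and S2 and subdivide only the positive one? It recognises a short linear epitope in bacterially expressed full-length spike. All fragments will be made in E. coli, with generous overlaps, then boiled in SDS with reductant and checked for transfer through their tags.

An epitope split at a boundary is the obvious risk, but your overlaps cover it. Discarding a negative subunit does resemble a known trap, in which an antibody misses S1 yet binds a domain inside it. The suggested causes are changes in epitope exposure or glycan processing between constructs, and those need folded structure or attached sugars.

Your fragments will have neither. Ordinary E. coli doesn't add these glycans, and boiling with SDS and reductant unfolds the chains, so a short linear epitope should be available in any piece containing it.

Take the stepwise route. Blot S1 and S2 beside the full-length protein, set aside the negative subunit, and divide the positive one.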